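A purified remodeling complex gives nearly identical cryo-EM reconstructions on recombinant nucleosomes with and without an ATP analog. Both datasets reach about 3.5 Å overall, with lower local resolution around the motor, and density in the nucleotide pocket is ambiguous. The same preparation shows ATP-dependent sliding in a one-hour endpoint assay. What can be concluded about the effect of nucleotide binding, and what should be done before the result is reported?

You can conclude only that no nucleotide-dependent change was resolved on this substrate under these conditions. You haven't shown that the analog bound, and the motor, where a change is most likely, is the least well resolved region. Sliding after an hour shows that some enzyme is active, but a small active fraction or a poor substrate could give that result.

My first suspicion is low analog occupancy, followed by mixed motor states averaged together during alignment. Histone species can matter too: frog histones slow yeast INO80 and mask its response to an analog, probably by favoring a ground state. Less likely, the supposedly empty sample retains nucleotide, or nucleosome binding already favors the same conformation. I'd work through it in this order:

1. Reprocess the existing data, since that costs no sample. Pool both datasets, run focused classification and local refinement on the motor, and compare each class's share of particles from each dataset. Look at lobe closure and DNA distortion at the motor binding site, which are easier to see than nucleotide density.
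2. Test analog binding in the grid buffer with nucleosomes present, using competition with a fluorescent nucleotide or inhibition of ATPase activity at low ATP. Poor binding would point to occupancy.
3. Measure a sliding time course with enzyme in excess, and another with limiting enzyme, against a trusted preparation or published rates. If it is sluggish, repurify before making more grids. If enzyme and histones come from different species, also compare rates with matched histones on identical DNA, since the effect may differ between remodelers. If those slide much faster, collect both datasets on them.
4. If binding is weak, change the analog. AMP-PNP and ATPγS often fail to close these motors, and ATPγS can be hydrolyzed. I'd try fresh ADP-beryllium fluoride, with about 1 mM ADP, 1 mM beryllium salt, 5 to 10 mM NaF and 3 to 5 mM MgCl2, taking care with beryllium's toxicity. Add it before any crosslinking and keep it present through freezing.
5. If both motors look closed, check for carried-over nucleotide by HPLC or prepare an apyrase-treated control.

If binding is confirmed and well-resolved motors still match, you can report similar predominant conformations, with local resolution and class populations. Otherwise, describe the structure as "prepared in the presence of analog" and leave the pocket unmodeled. Either way, state the histone species, and don't generalize a lack of change from mismatched histones alone.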